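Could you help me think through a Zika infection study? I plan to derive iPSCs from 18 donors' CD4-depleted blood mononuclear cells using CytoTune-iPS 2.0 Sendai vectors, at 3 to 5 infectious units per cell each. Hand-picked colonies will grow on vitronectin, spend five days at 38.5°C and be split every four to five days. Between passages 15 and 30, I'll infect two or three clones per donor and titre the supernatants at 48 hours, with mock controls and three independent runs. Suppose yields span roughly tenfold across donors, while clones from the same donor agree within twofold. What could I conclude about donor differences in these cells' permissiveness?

The first thing I'd weigh is leftover Sendai vector, since a replicating RNA in the cytoplasm could alter antiviral responses or cell fitness, and so Zika yield. To produce your pattern, though, it would have to survive colony picking, five days at 38.5°C and at least 15 passages, then act similarly in every clone from some donors while sparing others. The heat step exploits the vectors' temperature sensitivity, and most clones are clear by this stage. An occasional carrier is possible, but would more likely disagree with its sister clones than create a tenfold spread across 18 donors. Routine Sendai RT-qPCR on the banked lines would identify it.

Culture-acquired mutations or drift between passages 15 and 30 could also shift yields. These arise largely clone by clone, however, so your twofold agreement suggests that their contribution is small beside the donor range.

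You could reasonably conclude that these iPSCs show reproducible, donor-associated differences in permissiveness, measured as infectious yield at 48 hours from comparable cell numbers and inocula. Genetic background is the likeliest explanation, although the experiment doesn't identify the variants or the affected step of infection. The conclusion applies to undifferentiated iPSCs with this Zika strain, and the ranking may differ in neural cells or in the donors themselves.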